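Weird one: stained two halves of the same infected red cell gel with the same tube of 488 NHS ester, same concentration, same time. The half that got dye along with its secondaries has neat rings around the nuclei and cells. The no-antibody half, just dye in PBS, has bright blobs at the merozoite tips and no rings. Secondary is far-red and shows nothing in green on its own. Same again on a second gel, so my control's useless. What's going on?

My best bet is BSA in your antibody buffer, so check the recipe. In expanded Plasmodium-infected red cells, the diluent changes what DyLight 488 NHS ester shows. Plain PBS emphasises protein-dense structures, so your blobs are the rhoptries. With 3% BSA, it instead outlines the red cell membrane, parasite plasma membrane and nuclear envelope. The mechanism is unknown, and other 488 dyes or blockers may behave differently. Detergent could also contribute, while labelling of the secondary itself is less likely because there is so little of it.

To confirm, split one gel and stain the pieces with dye in PBS, in PBS with 3% BSA, in complete antibody buffer without antibodies, and in that buffer with the secondary. Keep the delay between diluting the dye and adding it constant. Rings in buffer alone clear the antibodies, and rings with only BSA identify the ingredient. Otherwise, test PBS with your detergent. If rings need the secondary, check whether green follows the far-red signal.

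Your control is fixable: give it identical blocking and buffer, omitting only the antibodies. The BSA must be in the dye solution itself, as blocking beforehand does not produce rings. For conventional protein staining, apply the dye separately in PBS after washing out the secondaries.

Keep the ring recipe, though, because it gives outlines without using another channel, and record the diluent with every image. Do not treat the signal as lipid-specific, and compare it with BODIPY TR ceramide if membrane identity matters.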